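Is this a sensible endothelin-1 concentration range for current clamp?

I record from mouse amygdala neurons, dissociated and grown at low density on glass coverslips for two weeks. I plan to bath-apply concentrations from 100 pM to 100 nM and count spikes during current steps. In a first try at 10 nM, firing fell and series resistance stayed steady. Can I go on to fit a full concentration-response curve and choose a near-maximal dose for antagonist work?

Yes, that is a reasonable design. Nanomolar endothelin-1 causes trouble in acute brain slices, where it constricts retained blood vessels, destabilizes recordings and can abolish spikes. That is why work in amygdala slices should stay around 200 pM. Your neurons are dissociated and growing on glass, so there are no vessels to contract, and that ceiling does not apply.

Run your full range in half-log increments, preferably with a fresh coverslip for each concentration because endothelin responses can wash out slowly. Record a baseline, apply the peptide for a fixed time, and repeat identical current steps to measure firing frequency and threshold current. Interleave vehicle recordings of the same duration, and keep your normal checks on series resistance and cell health. Repeat across independent culture preparations.

Fit the curve and, if it reaches a plateau, take a near-maximal concentration into the antagonist experiments. Test each antagonist alone as well, in case it changes baseline firing. A reproducible decrease in healthy cells that a selective blocker prevents can be read in the ordinary way, as evidence of receptor-mediated inhibition.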